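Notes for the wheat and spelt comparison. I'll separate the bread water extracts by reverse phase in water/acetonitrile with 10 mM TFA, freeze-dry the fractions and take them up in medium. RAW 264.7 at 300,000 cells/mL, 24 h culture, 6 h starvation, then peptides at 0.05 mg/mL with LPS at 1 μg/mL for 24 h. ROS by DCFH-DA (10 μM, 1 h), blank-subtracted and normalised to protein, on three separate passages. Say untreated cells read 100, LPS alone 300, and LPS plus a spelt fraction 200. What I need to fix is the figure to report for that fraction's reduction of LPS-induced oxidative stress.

I first need to isolate the part of the signal that LPS caused. Untreated cells already read 100, so LPS adds 200. With the spelt fraction, the excess is 100. Subtracting the blank removes background fluorescence but leaves the cells' own baseline, so that baseline still belongs in my calculation.

Could the drop simply reflect dying cells? To get from 300 to 200 that way, I would need roughly a third of the signal to disappear through damage. Normalising to protein largely corrects for lost cells, so the damaged ones would have to stay attached and keep their protein while failing to process or retain the dye. That seems unlikely with bread peptides at a modest 0.05 mg/mL. Residual TFA is the other candidate, but freeze-drying removes the free acid, and counterions at roughly 10–30% of the sample mass would give only about 0.04–0.13 mM in buffered medium. I would not expect that to cause such damage. A parallel viability reading would document the point, but neither concern gives me grounds to alter the figure.

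I would report a 50% reduction in the LPS-induced ROS signal, calculated as (300 − 200)/(300 − 100), working it out within each passage before averaging. I would describe the measurement as protein-normalised DCF fluorescence at 0.05 mg/mL peptide. The alternative figure, 33%, is the fall in total fluorescence relative to LPS alone, which includes the baseline that LPS did not induce.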